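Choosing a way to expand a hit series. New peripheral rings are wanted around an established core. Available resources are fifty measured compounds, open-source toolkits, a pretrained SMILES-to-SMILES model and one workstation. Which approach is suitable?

I'd use R-group enumeration on the fixed core, with the pretrained model as a secondary source of ideas. Enumeration preserves the core and ties each design to a synthesis, while fifty compounds are too few for reliable fine-tuning.

Start with R-group decomposition in RDKit to see which positions tolerate change. Enumerate a few thousand products from purchasable ring building blocks using your established coupling chemistry, then filter on size, lipophilicity and reactive groups. Cluster the survivors and choose 20 to 30, roughly two thirds near your best compounds and one third exploratory. Change one position at a time so the results are interpretable, and assay the parent alongside them.

A fingerprint random forest can help with ranking, but only trust it if it beats a nearest-neighbour baseline when whole ring types are held out. Docking is useful for rejecting poor fits if you have a reliable bound structure.

The SMILES model is more useful when catalogue rings are too familiar or limited. Sample about 1,000 outputs from each of your best five to ten compounds at temperature 1.0, keep those with the core intact, and add their new rings to your enumeration. If it was trained on randomised, aligned pairs, write each input core first and, if possible, force that opening as the output prefix, since such models seem to keep the start and edit what follows. Check that this beats canonical inputs on core retention and ring variety. For conservative replacements aimed at solubility or stability, try matched molecular pairs from public data with mmpdb.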